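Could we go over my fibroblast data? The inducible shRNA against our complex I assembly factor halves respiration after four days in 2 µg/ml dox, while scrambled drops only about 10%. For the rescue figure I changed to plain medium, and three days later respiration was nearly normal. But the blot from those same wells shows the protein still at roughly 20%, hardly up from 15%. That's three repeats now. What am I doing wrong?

Your measurements are probably fine, but washout removes doxycycline as well as switching off the hairpin. Dox inhibits mitochondrial translation at 2 µg/ml, and my best bet is that knockdown sensitizes the cells to it. Scrambled cells would barely respond, while yours would recover without regaining the protein. This sensitization may not occur in every system, so check it in your cells.

Alternatively, 20% may be enough to assemble complex I, or an off-target effect may reverse faster than your protein returns. I would test these in order.

- Titrate dox from 25 to 500 ng/ml alongside your current dose. Equal knockdown with normal respiration at lower doses implicates the drug. Blot for MT-CO1 against SDHA to check mitochondrial translation.
- Deplete the factor by siRNA, with and without 2 µg/ml dox. A large defect only with dox confirms the interaction.
- If dox is cleared, follow complex I by blue native PAGE through seven to ten days of washout. Include a lysate dilution series on the western, since 15% and 20% are hard to distinguish, and test a second hairpin.

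Feed all wells on the same schedule and normalize to cell number, because fresh medium alone can shift respiration.

I wouldn't present this washout as a rescue. For that figure, compare an shRNA-resistant cDNA with empty vector, keeping both in the lowest effective dox dose, and show washout alongside. Aim for near-normal expression, since excess protein can be toxic and mask a rescue.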